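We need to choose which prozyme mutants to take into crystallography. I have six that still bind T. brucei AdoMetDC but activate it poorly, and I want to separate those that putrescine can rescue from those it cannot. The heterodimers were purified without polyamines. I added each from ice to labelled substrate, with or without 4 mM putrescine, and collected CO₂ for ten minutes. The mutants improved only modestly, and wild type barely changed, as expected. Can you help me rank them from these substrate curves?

Remeasure the stimulation before choosing, because these curves may make rescuable mutants look unresponsive. Putrescine appears to act slowly on this enzyme despite the high concentration, so your ranking could reflect how quickly each complex responds as much as how far. Wild type offers little reassurance, since it gains only about 1.2-fold even when fully activated. Some impaired heterodimers can gain roughly 20- to 40-fold.

Incubate every complex for two hours at 37°C without substrate, in capped tubes with and without 4 mM putrescine. Then start the substrate series with warm solutions, holding putrescine constant, and quench within the linear range. Obtain kcat/Km from blank-corrected rates. Calculate each mutant's ratio with and without putrescine, and how close its stimulated value comes to wild type. Choose crystallography candidates from both ends of that ranking.

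The warming reportedly spares basal activity, but evidence is limited and mutants may differ. Before calling one unrescuable, sample both arms over three hours of preincubation. Check that the stimulated rate has plateaued, and watch for a falling control, which would mimic rescue in the ratio.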